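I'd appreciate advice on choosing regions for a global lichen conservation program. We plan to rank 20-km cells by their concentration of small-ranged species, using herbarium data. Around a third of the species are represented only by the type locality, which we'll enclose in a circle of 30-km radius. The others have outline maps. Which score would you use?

Most people would total 1/A, the inverse of range area, but so many one-site species can turn that map into scattered pinpoints, possibly reflecting collectors' visits. Try totaling 1/(A + 60,000 km²), which limits their pull.

The best constant for lichens is unknown, so compare 0, 15,000 and 120,000 km² too, alongside specimen density. Stay near zero if pinpoints are scarce or well-searched surroundings lack those species. Otherwise, rank your regions using a constant that suppresses pinpoints in unexplored areas without erasing recognized small endemic centers.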